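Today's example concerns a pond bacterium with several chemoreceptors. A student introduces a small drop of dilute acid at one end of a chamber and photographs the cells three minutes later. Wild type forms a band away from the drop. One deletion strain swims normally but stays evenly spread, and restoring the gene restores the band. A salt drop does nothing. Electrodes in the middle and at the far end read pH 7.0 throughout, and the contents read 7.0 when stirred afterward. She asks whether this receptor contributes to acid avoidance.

Before we answer, remember when a band can mislead us. If the added acid overwhelms the medium, the whole chamber turns acidic, and a mutant may fail to band under those conditions although it can flee a gradient perfectly well. Complementation and salt controls would miss that. We would then need to film the first seconds of escape from a tiny, sustained acid source.

Now look at her pH readings. The background stayed at 7.0, even after everything was mixed. The acid was a local stimulus, and the rest of the population remained in its original conditions. She has no reason to rebuild the assay.

So we analyze it as usual. Measure cell density against distance from the drop, repeat with independent cultures, and compare wild type, deletion and complemented strains. Normal swimming argues against a motor defect, rescue ties the phenotype to the gene, and the salt drop argues against a response to chloride. If the pattern repeats, she can conclude that the receptor is needed for acid avoidance under these conditions. Whether it detects protons directly is a separate biochemical question.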